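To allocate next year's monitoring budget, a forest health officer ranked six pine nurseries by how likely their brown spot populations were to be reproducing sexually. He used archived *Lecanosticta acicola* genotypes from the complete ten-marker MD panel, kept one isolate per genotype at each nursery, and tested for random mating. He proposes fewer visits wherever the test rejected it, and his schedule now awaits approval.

The schedule should wait, because those rejections could come from the panel itself. MD1 contains MD11, and MD6 partly covers MD10, leaving no more than eight independent loci. This physical linkage can raise the association index r̄d even where mating is random, and the best-sampled nurseries are most exposed to false rejection.

He should remove one member of each pair, reassign genotypes, clone-correct again, and rerun poppr's `ia` with 999 permutations. He should then swap the retained members and repeat. A rejection seen only with both members present cannot justify fewer visits.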